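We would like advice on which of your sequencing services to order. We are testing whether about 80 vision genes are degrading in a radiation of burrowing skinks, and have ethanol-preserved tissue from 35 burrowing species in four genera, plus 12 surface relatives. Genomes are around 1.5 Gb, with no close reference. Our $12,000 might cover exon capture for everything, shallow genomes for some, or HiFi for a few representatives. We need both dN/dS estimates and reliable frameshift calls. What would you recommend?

We recommend exon capture for all 47 species, plus one HiFi genome from a surface relative if the quote allows. Capture suits ethanol-preserved tissue and gives both the sampling for dN/dS and the depth for frameshift calls. As rough planning figures, allow $7,000 to $8,000 for capture, $3,000 for the reference and the remainder for validation.

- Sequence the reference first, at about 25 to 30x, for bait design. HiFi needs long DNA, so send fresh or flash-frozen tissue if possible. Otherwise, design from a surface relative's eye transcriptome and available skink genomes.
- Target every coding exon and its splice sites with 120-base baits at about 3x tiling. Add 50 to 100 unrelated genes to build the tree and control for genome-wide shifts in dN/dS.
- Aim for at least 50x coverage after duplicate removal, and confirm key frameshifts by Sanger sequencing, ideally in a second individual. A missing exon may simply have failed to capture.

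Shallow genomes at 2 to 5x leave too many gaps and uncertain indels, although 20 to 30x short reads are a good fallback for species that capture poorly. HiFi alone is better if whole-gene deletions are your priority, but would cover too few species here.

Please send tissue ages and approximate divergence times with your quote request, since capture weakens beyond roughly 10 to 15% divergence from the baits.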